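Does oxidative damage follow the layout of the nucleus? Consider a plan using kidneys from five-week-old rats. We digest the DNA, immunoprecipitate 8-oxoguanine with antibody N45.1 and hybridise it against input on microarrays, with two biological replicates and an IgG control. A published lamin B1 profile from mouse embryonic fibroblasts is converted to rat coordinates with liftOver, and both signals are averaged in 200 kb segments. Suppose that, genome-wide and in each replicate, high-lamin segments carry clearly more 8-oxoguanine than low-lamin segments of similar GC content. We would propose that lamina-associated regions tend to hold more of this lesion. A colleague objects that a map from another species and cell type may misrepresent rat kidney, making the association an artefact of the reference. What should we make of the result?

We should ask what errors the borrowed map would introduce, and which way they would push. Lamina-associated domains are large, typically around half a megabase to a megabase, and many are shared across cell types and conserved even between mouse and human. Mouse and rat are much closer relatives, and small coordinate errors from liftOver matter little in 200 kb segments. Some domains will certainly differ between fibroblasts and kidney, so we will put some segments in the wrong class. Mixing the classes in this way ordinarily shrinks the difference between them.

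To create the association, the errors would have to be systematic: regions at the lamina in fibroblasts but away from it in kidney would need to be so rich in 8-oxoguanine that they drove the genome-wide trend despite all the shared domains. We have no reason to expect that. Base composition is the obvious feature that could link two independently measured maps, but we see the difference among segments of similar GC content, and in both replicates.

A lamin B1 profile from rat kidney would sharpen the estimate and let us discuss individual tissue-specific domains, but our claim about a general tendency does not depend on it. We can reasonably propose that lamina-associated regions tend to hold more 8-oxoguanine in rat kidney, stating that we inferred their positions from mouse fibroblasts.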